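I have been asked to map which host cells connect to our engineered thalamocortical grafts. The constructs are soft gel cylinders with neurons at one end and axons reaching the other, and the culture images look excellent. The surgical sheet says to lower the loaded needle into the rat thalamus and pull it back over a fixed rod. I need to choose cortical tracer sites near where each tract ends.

My tracer coordinates depend on the axons still reaching cortex. But an open needle can admit tissue as it descends, compacting the construct, and I could mistake that for failure to connect. The fixed rod protects only the release. I will therefore cap the loaded needle with a sterile polymer sleeve, sealed and pre-slit at its end. Once the needle is secured at depth, I will tug the sleeve open, then withdraw both while the rod stays put. Evidence for this is slim, so I will confirm tract length in freshly implanted brains first.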